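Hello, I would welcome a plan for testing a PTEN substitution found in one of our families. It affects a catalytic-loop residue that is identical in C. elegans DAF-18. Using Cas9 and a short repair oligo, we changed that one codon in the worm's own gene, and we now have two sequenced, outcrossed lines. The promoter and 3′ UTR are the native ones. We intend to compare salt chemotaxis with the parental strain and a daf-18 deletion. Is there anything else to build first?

Go ahead with the lines you have. Native flanks can give a misleading null phenotype when a human cDNA replaces the worm reading frame. You changed one codon of the worm gene, so there is no foreign cDNA whose expression needs establishing, and no reason to add GFP::T2A or the unc-54 3′ UTR.

Test both lines, parent and deletion on the same day, using replicate plates. Subtract the control-zone count from the salt-zone count and divide by their sum. If both lines shift toward the deletion, the substitution impairs DAF-18.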